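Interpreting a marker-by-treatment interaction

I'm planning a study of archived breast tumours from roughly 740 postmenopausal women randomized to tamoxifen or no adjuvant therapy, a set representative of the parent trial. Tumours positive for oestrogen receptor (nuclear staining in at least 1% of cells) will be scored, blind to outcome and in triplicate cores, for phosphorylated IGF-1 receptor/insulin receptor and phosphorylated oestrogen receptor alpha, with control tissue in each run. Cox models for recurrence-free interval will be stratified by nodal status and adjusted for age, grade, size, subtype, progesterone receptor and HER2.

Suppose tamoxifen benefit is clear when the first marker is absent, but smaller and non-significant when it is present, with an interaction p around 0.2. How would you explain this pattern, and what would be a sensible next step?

The stain reports antibody binding to a phospho-epitope that survived fixation. It cannot separate IGF-1 receptor from insulin receptor, related kinases may contribute, and slow fixation can hide activation despite satisfactory run controls. These errors should be similar in both randomized arms, so they would more probably blur an interaction than create one.

Tumours with only 1–9% oestrogen receptor staining could mimic resistance if concentrated in the marker-positive group. However, they usually make up only a few percent of receptor-positive cancers. Halving the log treatment effect would require them to supply roughly half that group's events, which is implausible.

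If the marker had no predictive value at all, splitting the cohort could still readily yield one significant and one non-significant result, and an interaction at least this large would arise about one time in five. A real difference could equally be missed. Assuming roughly 150 recurrences, the interaction's standard error would be about 0.35–0.4 on the log scale, so the treatment hazard ratios would have to differ about twofold to reach significance.

The pattern is therefore compatible with partial resistance, plausibly through PI3K/AKT or MAPK signalling sustaining growth and oestrogen receptor phosphorylation, but it establishes neither differential benefit nor absence of benefit. Both hazard ratios should be reported with their ratio and its interval, with a 10% receptor cutoff as a simple sensitivity analysis. The sensible next step is a prespecified interaction test in independent or pooled randomized material. Alongside it, activating and blocking the receptor in tamoxifen-treated breast cancer cells would test the mechanism and provide fixed pellets for validating the antibody.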